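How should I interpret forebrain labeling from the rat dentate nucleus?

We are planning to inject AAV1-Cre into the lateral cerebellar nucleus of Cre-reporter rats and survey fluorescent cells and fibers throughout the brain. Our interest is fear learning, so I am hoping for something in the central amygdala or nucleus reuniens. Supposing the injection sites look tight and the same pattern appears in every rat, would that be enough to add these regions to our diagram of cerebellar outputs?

Check for direct infection of the parabrachial nucleus, and confirm those two targets independently before adding them. In Ai14 mice, AAV1-eGFP-Cre placed in the cerebellar nuclei tends to infect some parabrachial neurons even when the site looks tight. A trace of Cre activates the reporter, and both of your regions receive parabrachial input. That experience is from mice, so for your rats it is a reason to check before trusting the spot.

1. Keep the volume small and aim dorsally, away from the superior cerebellar peduncle. This is workable, although it has not been shown to be better and can miss real targets.

2. Since your conclusion rests on parabrachial targets, mix in a Cre-independent, non-transsynaptic marker of a different color.

3. Section the entire ipsilateral parabrachial nucleus. Inspect its targets too, along with the interposed, vestibular and cochlear nuclei. Reporter-positive parabrachial cells alone do not prove leakage, because the cerebellum also projects there.

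4. Look for parabrachial cell bodies carrying the second marker. Finding them suggests leakage or retrograde uptake. Finding none makes leakage less likely, though trace infection remains possible.

5. Where direct infection is substantial, first try dropping those rats and seeing whether the forebrain labeling persists in the others.

6. Compare the map with conventional tracing. Agreement among your own rats cannot settle the matter, since the same leak can accompany every injection.

7. Test each proposed link separately. For a route to the amygdala through the thalamus, for example, trace retrogradely from the amygdala to the candidate relay, and from that relay to the cerebellar nuclei.

Draw the established outputs, such as the red nucleus, superior colliculus, zona incerta and motor thalamus, as you normally would. List the amygdala and reuniens as unresolved until the independent tracing supports them.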